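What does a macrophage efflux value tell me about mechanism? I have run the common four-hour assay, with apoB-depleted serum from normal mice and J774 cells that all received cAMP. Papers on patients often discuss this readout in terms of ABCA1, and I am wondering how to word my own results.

Call it total efflux, and describe the ABCA1 share as unmeasured but probably small. With mouse serum, a total of 10-12% likely includes only about 1 percentage point (0-2) from ABCA1, because mature HDL draws cholesterol out largely by other pathways. Borrowing the interpretation used for patients can exaggerate that share severalfold.

Evidence for this range is limited, so measure it if mechanism matters. Rerun each serum on cells with and without cAMP, at least in triplicate, correct each for its serum-free blank, and subtract the untreated result from the treated one.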